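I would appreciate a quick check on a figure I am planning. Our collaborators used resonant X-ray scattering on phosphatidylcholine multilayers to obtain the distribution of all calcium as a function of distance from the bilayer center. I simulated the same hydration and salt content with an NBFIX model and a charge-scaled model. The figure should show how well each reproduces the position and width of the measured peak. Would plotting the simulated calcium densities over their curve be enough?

Yes, overlay the density profiles. Center them on the bilayer midplane, normalize them consistently and broaden them to the experimental resolution. Then compare peak positions and widths, with error bars from block averaging. Such overlays cause trouble when they are read as evidence of equal binding, since calcium at a given depth may either touch lipid oxygens or retain its water shell. Your collaborators measured where all the calcium sits, whatever its coordination, so the profile is the matching observable. Describe any agreement in the caption as agreement on calcium location.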